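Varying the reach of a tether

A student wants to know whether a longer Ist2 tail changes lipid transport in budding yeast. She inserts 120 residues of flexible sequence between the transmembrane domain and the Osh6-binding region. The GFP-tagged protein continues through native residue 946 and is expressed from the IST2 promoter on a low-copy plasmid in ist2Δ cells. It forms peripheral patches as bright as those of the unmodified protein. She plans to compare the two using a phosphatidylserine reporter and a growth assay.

The planned comparison is appropriate. Engineered Ist2 becomes hard to interpret when an anchor is removed, because the disordered tail, left with a free end, can cause mislocalization and apparent aggregation. This construct keeps both the transmembrane domain and the plasma-membrane-binding end at residues 878–946. Its tail is held at both ends, and Ist2 in that arrangement tolerates considerable lengthening. No replacement anchor or new carrier protein is needed.

Grow several transformants carrying the lengthened protein, the unmodified protein or an empty vector under identical conditions. Image the reporter at fixed settings and compare the ratio of plasma membrane to internal fluorescence. Check Osh6 recruitment to the patches, using a binding-site mutant to define the cytosolic background. Then spot serial dilutions of ist2Δ psd1Δ cells carrying each plasmid onto medium with and without ethanolamine. Growth without the supplement indicates function.

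Experience with modified tethers varies among laboratories, so confirm during routine imaging that the patches overlap a tricalbin. A reproducible difference can then be read as an effect of the insertion.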